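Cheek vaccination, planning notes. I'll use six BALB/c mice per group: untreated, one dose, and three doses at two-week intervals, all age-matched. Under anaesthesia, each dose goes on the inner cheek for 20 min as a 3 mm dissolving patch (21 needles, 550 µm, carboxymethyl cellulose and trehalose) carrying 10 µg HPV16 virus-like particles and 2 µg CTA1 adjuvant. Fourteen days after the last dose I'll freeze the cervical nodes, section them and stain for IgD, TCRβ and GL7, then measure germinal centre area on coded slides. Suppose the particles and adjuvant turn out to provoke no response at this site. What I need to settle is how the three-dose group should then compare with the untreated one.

If this comparison misled you, the likeliest hidden step would be the application itself. Untreated mice receive no punctures or needle material, so any germinal centres caused by those would be credited to the vaccine, and coding the slides would not reveal it.

For that to matter, the procedure would need to sustain a T-dependent B cell response large enough to stand out two weeks after the last dose. Twenty-one fine punctures over 3 mm are a small injury in tissue that heals within days and is routinely abraded by chewing. Trehalose and carboxymethyl cellulose are poorly immunogenic and provide no protein for T cell help. Some oral bacteria could enter, but these nodes already sample that flora continually. Three brief exposures should add little, unless you get ulceration or persistent infection, which is unlikely with this patch.

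That continual exposure does mean untreated cervical nodes may contain germinal centres. Their area would have to differ systematically between groups to mislead you, and with age-matched mice under the same housing there is little reason for that.

If the particles and adjuvant provoke no response, the three-dose group should look about the same as the untreated group. Expect overlapping germinal centre areas, with a low, variable background of GL7-positive, IgD-low patches within follicles and no consistent increase with dose number. A blank patch group would formally exclude a procedural contribution to a positive result, but its absence doesn't change this prediction.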